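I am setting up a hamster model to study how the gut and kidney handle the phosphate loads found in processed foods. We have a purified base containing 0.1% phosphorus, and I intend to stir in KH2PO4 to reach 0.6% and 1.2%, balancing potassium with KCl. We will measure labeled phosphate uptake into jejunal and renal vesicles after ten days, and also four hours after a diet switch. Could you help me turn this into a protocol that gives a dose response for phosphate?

Change the supplement first. About 80% of dihydrogen phosphate gives up a proton at blood pH, so your top dose adds around 280 mmol of acid per kilogram of food. KCl does not reproduce that, leaving you with an acid dose response on top of the phosphate one. Even the direction of the intestinal response could be affected.

1. Mix dibasic and monobasic salts. The dibasic molar fraction is about 1/(1 + 10^(pKa − pH)), or 0.61 for pH 7.2 with an effective pKa of 7. Per kilogram, try 18.9 g K2HPO4 with 8.1 g NaH2PO4 for 0.6% phosphorus, and 41.3 g with 17.7 g for 1.2%.

2. Slurry each finished diet, including the base, in water in the same way. Measure pH and adjust until they agree.

3. Total the sodium and potassium, then equalize them or add controls. The top blend contributes almost 2% potassium. Measure urine pH and blood bicarbonate too, since equally neutral foods can impose different metabolic loads.

4. Keep feeding schedules and the delay before sampling identical. A long fast can erase plasma differences while transport differences remain.

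5. Weigh food on the switch day and calculate phosphorus consumed. Animals may eat considerably more of the low diet. Account for any food hoarded or pouched.

6. Verify that high phosphate reduces renal uptake and increases urinary phosphate. Rely on measured transport, which transporter abundance may not follow.

7. Run your original 1.2% diet alongside, with cations controlled. If intestinal uptake increases only there, blame the formulation. If it increases on the blend too, phosphate is supported.

That last comparison matters because the evidence is thin, comes from rats, and varies between laboratories. Acidity is a definite confounder but not a proven cause, so check it in your hamsters. Name the salts when reporting, and remember that vesicles miss paracellular absorption.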